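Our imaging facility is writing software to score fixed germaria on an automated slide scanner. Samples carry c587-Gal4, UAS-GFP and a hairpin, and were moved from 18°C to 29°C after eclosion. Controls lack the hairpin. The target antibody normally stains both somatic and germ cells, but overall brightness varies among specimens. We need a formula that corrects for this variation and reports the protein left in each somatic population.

Start with background-subtracted intensity, S = bAf, where b is specimen brightness, A is normal abundance in the cell type, and f is the fraction left.

Dividing by a reference population in the same specimen removes b. Dividing that ratio by its control counterpart removes the abundances, leaving f(target cells) / f(reference cells). The answer is correct only if the reference escapes knockdown.

Absence of GFP cannot establish that, since Gal4 may produce enough hairpin without producing visible reporter. With c587, expect cap cells to lose protein along with escort and early follicle cells, even when development occurred at 18°C. A cap cell reference would inflate every estimate and make cap cells appear untouched by definition.

Use germ cells instead:

f = [S(cell type) / S(germ)] in knockdown ÷ [S(cell type) / S(germ)] in control.

Segment by anatomy and a Gal4-independent marker such as PZ1444, match temperature schedules, and always output a cap cell value. Do not preset it, because the supporting evidence is sparse and qualitative, and stable proteins or weak hairpins may show no reduction. Verify with independent hairpins.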